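When does being found with something mean being part of it?

In a flow chamber, bacteria that have merely settled take up stain just as attached biofilm does. A mutant that barely adheres can look moderately capable until a faster flush clears the loose cells.

In cell fractionation, a moderate spin leaves tiny vesicles suspended with the cytosol. Their enclosed proteins are scored as free in the cytosol unless a much harder spin removes them. Both measurements inflate a compartment by including its neighbours.

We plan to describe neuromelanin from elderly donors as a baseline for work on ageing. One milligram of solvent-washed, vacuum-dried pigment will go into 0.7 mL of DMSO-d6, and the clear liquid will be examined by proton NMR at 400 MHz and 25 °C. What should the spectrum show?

An extract also pools a structure with its surroundings, so expect more peaks than the pigment owns.

| Case | Target | Bystander | Separation |
|---|---|---|---|
| Chamber | Biofilm | Settled cells | Flushing |
| Fractionation | Free protein | Vesicle cargo | Harder spin |
| NMR | Pigment | Loose compounds | Re-extraction |

Because only about 5% dissolves, minor bystanders can make the baseline look too rich in aromatics and protein. Their positions have to be learned: an aromatic peak at 7.2 ppm washes out, as do probable protein peaks at 3.7, 4.6 and 5.5 ppm. Dolichol lipid persists at 1.6, 2.0 and 5.1 ppm.

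Assign nothing from the first extract alone.

- Stir very slowly for 48 hours and centrifuge. Sonication is unnecessary.
- Suppress water and collect about 8,000 scans.
- Extract the same pellet two or three more times, recording identically.
- Run a diffusion spectrum, and question anything faster than the 5.1 ppm signal.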